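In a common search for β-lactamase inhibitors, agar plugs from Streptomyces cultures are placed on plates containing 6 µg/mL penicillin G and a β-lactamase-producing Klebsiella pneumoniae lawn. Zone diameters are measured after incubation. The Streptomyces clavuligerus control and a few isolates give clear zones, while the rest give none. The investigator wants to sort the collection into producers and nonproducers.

Growth stops only where penicillin outlasts the enzyme. Strong inhibition achieves this at 6 µg/mL, but partly inhibited enzyme can probably still destroy so small a dose. More penicillin should therefore expose weaker producers, whose absence from the results a strong control cannot reveal.

Before sorting, test every isolate at 0, 6 and 60 µg/mL, checking that the lawns stay confluent. Clearing only at 60 suggests a weaker or scarcer inhibitor, while clearing at 0 indicates an antibiotic. Evidence for 60 is limited, so check it with a weak producer if available.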